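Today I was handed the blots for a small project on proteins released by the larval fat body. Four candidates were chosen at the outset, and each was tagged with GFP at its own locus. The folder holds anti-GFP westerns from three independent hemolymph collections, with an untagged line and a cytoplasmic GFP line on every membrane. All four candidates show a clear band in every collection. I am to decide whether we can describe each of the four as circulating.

My first thought is whether I need more control stocks. These westerns can fail to show half or more of real circulating proteins, because the tag interferes, gets cut off or gives too little signal. When a set of candidates comes back with empty lanes, that matters a great deal. I would then want a panel of similarly tagged, known hemolymph proteins to estimate how often the assay fails before I judged the list.

Here, though, all four gave bands every time. There are no misses to explain, and the claim concerns only these individual proteins. A sensitivity estimate would change nothing, so I will score the blots in the ordinary way.

1. I will calculate each expected fusion size, adding about 27 kDa for GFP, plus any linker, to the mature protein. The band should run near that size. Free GFP alone would not show that the fusion circulates.

2. I will inspect the untagged lane at each position and at the same exposure, since plentiful hemolymph proteins can produce background bands.

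3. I will examine the cytoplasmic GFP lane. Bleeding can damage cells, so a candidate's signal has to exceed what leakage could explain.

4. I will confirm that loading and transfer were comparable. A clean control lane means little if it was underloaded.

5. I will apply those same criteria to all three collections, so that each call rests on a reproducible result.

6. I will prepare a figure showing the full lanes, size markers and both controls.

For each protein that passes, I will write that its endogenously tagged form was reproducibly detected in larval hemolymph, supporting circulation. I will make no claim about untested proteins, and I do not need to order any additional lines.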